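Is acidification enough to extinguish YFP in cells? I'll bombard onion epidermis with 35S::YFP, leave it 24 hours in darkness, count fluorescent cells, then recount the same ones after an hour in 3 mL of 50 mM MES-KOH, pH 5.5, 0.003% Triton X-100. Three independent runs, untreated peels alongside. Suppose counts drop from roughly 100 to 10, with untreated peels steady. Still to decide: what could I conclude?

I start with what acid quenching requires: protons must reach the chromophore. Ordinary YFP has a pKa of roughly 6.5 to 7, so purified protein loses around 90% or more of its fluorescence at pH 5.5. Onion cells add a cuticle, a wall and a regulated cytosol, but the wall is porous, the peel has an exposed face, and 3 mL of buffer overwhelms its buffering capacity. With detergent helping protons across the membrane, an hour seems sufficient.

Could 50 mM buffer itself be responsible? It would have to quench directly or injure cells osmotically. MES-KOH adds no chloride, to which YFP is sensitive, and contributes only about 60 mOsm, well below onion sap, so I dismiss that.

Could Triton simply let YFP escape? Untreated peels don't test this, but 0.003% is roughly a fifth of its critical micelle concentration. Proton leakage is much likelier than protein loss from nine cells in ten.

I would conclude that the treatment pushes YFP below detection in about 90% of cells, most likely because acidification is enough to quench it. The remainder are probably brighter or less permeable. Returning the peels to pH 7.5 and seeing the same cells recover would confirm that reading directly.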